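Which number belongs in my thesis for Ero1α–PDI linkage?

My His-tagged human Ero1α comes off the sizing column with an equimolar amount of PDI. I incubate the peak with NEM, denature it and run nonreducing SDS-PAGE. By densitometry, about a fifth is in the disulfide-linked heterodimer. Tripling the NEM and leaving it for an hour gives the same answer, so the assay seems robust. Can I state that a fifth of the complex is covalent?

Best answer: A gel shows only the bonds that survive unfolding. PDI's resolving cysteine, apparently hidden from NEM at any dose, can cleave most of them once SDS arrives. Call your fifth a lower bound.

Purify the complex with PDI C400A, which lacks that cysteine, and process it beside wild type. Confirm that the heterodimers migrate alike, then calculate 1 − (nonreduced monomer ÷ reduced monomer) from equally loaded lanes. A severalfold rise implicates Cys400. Give both values with your 1:1 stoichiometry, because the mutant may overstate normal occupancy.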